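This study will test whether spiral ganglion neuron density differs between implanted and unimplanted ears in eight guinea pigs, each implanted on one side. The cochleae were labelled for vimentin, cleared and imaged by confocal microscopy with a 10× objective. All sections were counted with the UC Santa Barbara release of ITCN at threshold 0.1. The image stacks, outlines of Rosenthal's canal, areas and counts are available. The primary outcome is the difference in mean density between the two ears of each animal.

ITCN counts are inflated when detection runs at threshold 0.0, as it reportedly does in the version from the official ImageJ website. These sections were all counted at 0.1 in the Santa Barbara version, which generally comes close to manual counting. The counts will therefore be analysed as recorded, with no conversion factor.

1. We will use about five mid-modiolar sections per region, excluding any in which the electrode shadows Rosenthal's canal. The same regions will be sampled in both ears.

2. We will confirm that each outline follows the canal and that the cell width and minimum distance suit the pixel size, taking the cell diameter as about 17 µm.

3. As routine quality control, an observer who has not seen the automated results will count a subset of identical areas from every turn by hand. We will report the manual total divided by the automated total, overall and for each turn.

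4. Density in each section will be calculated as 10,000 × count / area in µm², giving neurons per 10,000 µm².

5. Section densities will be averaged within each region, and the regional means will be averaged to give one value per cochlea. Unimplanted ears are expected to lie at around 20 neurons per 10,000 µm².

6. For each animal, we will subtract the unimplanted value from the implanted value. We will plot the eight differences and, if they show no marked skew or outliers, apply a two-sided paired t test at the 5% level. Otherwise we will use a sign test. The animal is the unit of analysis.

7. The report will give the individual differences, their mean and its 95% confidence interval. It will also state the plug-in's source, the threshold, the size settings and the number of excluded sections, and that no correction was applied.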